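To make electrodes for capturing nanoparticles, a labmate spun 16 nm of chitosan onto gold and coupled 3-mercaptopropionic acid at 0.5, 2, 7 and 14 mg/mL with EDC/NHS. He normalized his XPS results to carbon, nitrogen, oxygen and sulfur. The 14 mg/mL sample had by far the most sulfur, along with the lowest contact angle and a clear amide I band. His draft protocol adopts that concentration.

The draft has not shown that the coating survived. At high concentration, a thiol can apparently lift adsorbed chitosan by bonding to the gold beneath, which also produces abundant sulfur. Leaving gold out of the normalization hides a key warning. The other observations do not settle the matter, since EDC/NHS alone strengthens amide I absorption and improves wetting.

He should restore Au 4f to the table and compare ellipsometric thicknesses with buffer-only and EDC/NHS-only samples, verifying a final pH near 6.5 throughout. Falling below the buffer sample means film loss, and accompanying growth in gold points to detachment. Falling below only the EDC/NHS sample may just mean fewer adducts.

Any condition with film loss fails, even before a 162 eV thiolate signal emerges, and any with that signal fails too. Although the mechanism is unproven, these measurements will show whether his own films are damaged.

He can then plot total sulfur times the 164 eV area fraction for the passing samples, adopt the concentration where the curve first flattens, and verify stability in his working electrolyte.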